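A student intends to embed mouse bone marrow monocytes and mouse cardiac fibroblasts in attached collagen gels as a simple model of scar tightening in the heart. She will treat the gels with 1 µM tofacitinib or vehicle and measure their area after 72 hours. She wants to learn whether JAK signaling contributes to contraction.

Question 1. Why would a single dose at setup be an inadequate test?

It can miss real inhibition. In attached gels of human monocytes and dermal fibroblasts, 1 µM tofacitinib strongly inhibits contraction when added at 24 hours, while the same dose at setup leaves strong contraction. Mouse heart cells may or may not follow suit, so she has to check.

Question 2. Which groups and checks does she need?

She needs vehicle, 1 µM at setup, and 1 µM at 24 hours. To evaluate repeat dosing, she adds a group given 1 µM at both times and another given 2 µM once. She should equalize solvent, check viability and measure phospho-STAT3.

Question 3. How should the outcome guide her?

If the setup dose works, no delay is needed. If it fails but delayed and repeated doses work, she should suspect fading activity and delay or replenish. If nothing works, she cannot exclude JAK without confirming phospho-STAT3 suppression. If only the delayed dose works, she should leave the first day drug-free and treat at 24 hours.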